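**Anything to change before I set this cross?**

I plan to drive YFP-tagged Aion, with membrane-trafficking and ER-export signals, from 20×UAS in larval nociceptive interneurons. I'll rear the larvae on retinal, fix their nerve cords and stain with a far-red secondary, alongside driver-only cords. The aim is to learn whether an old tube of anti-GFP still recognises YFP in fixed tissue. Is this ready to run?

**Best answer**

Efficient trafficking on top of strong expression can overshoot, and this very combination impairs larval nociception before any activating light, for unknown reasons. That spoils experiments that need normal behaviour as their reference, which is why those should start with 5×UAS.

Your larvae may well have the defect, but your question is about an antibody. A cord from a poorly responding larva still contains YFP, and you can locate it by its own fluorescence. Nothing in your answer rests on how the animal behaved.

Set the cross with 20×UAS as planned, and look for far-red staining that follows the YFP and is absent from driver-only cords.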